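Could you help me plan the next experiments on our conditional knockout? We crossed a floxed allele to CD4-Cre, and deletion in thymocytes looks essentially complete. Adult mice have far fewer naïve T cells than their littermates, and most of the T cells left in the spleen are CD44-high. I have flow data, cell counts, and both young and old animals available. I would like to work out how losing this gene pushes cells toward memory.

First find out whether those CD44-high cells are mutant. Rare cells escape CD4-Cre, and when mutants dwindle, the escapees can expand, turn CD44-high, and refill the compartment. Clean thymic deletion cannot exclude this.

Sort naïve, CD62L−CD44+, and CD62L+CD44+ cells from both CD4 and CD8 lineages, and run genomic PCR for floxed and deleted alleles. Test old and young mice, even where CD44-high frequencies look normal.

If the population retains the gene, report that mutants fail to persist or compete and undeleted cells replace them. If it is fully deleted, altered differentiation or expansion of mutants remains plausible.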